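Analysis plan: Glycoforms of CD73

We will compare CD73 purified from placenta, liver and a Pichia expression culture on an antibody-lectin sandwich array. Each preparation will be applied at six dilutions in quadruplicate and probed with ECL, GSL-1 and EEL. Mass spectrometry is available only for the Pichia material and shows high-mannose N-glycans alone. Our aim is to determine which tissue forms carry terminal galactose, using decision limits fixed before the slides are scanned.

We will derive decision limits from enzyme-digested tissue CD73 and treat the Pichia form as another test sample. Despite lacking detectable galactose, yeast protein can bind all three lectins, sometimes giving higher ECL and GSL-1 signals than galactosylated protein. Limits based on it could therefore erase real tissue positives. Because findings vary among laboratories, we will check its binding against buffer-only spots.

The ECL control will receive β1-4-galactosidase, and the GSL-1 control α-galactosidase plus α-N-acetylgalactosaminidase. The EEL control will receive PNGase F, provided its ligands are N-linked. Mock digests will run alongside, and removal will be verified independently. Comparisons will use dilutions on the rising part of the curve, with equal capture confirmed by antibody.

Each limit will equal the digested-well mean plus three standard deviations. Controls well above buffer will be investigated before use. A positive must exceed its limit and decline on digestion. Wherever microvirin detects high-mannose glycans, we will regard the three lectin signals as ambiguous. Galactose will be assigned only with support from galactosidase sensitivity or mass spectrometry.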